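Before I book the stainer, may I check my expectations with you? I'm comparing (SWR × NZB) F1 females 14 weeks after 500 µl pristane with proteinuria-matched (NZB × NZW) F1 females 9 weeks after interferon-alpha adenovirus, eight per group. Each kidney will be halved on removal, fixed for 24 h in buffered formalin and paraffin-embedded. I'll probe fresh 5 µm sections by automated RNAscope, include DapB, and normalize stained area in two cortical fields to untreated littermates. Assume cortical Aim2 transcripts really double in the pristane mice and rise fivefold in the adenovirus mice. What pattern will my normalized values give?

The first place you could lose Aim2 RNA is between excision and fixation. If one model's kidneys degraded more, its induction would look smaller. To erase the doubling, though, treated kidneys would have to lose half their detectable transcripts relative to their own littermates, and bringing fivefold down to twofold would take a selective loss of 60%. Prompt halving and a uniform 24 hours in formalin make that unlikely. Crosslinking holds the RNA through embedding, fresh sections limit oxidation, and RNAscope tolerates moderate fragmentation. DapB won't report RNA quality, but Ppib on an adjacent section would confirm it.

Sectioning then leaves most transcripts in the block, and retrieval and hybridization reveal only some of those on the slide. These losses should be similar in treated mice and littermates, so they largely cancel, as do strain differences in baseline expression.

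Next, each detected transcript becomes a dot, and the dots become area. Overlapping dots would understate induction, while background would pull both ratios towards one. Aim2 should be sparse enough in cortex for area to track abundance reasonably well, and DapB will show whether background is appreciable. Crowding in infiltrates could trim the fivefold value, but it would have to be extensive to bring it near two.

Finally, your two fields leave most of the cortex unsampled. Patchy infiltrates will add scatter, but fields chosen without regard to staining shouldn't favour either model. Transcripts in infiltrating cells count towards the cortical increase you are assuming.

You should therefore see untreated littermates at 1, pristane mice at roughly 2 and adenovirus mice at roughly 5, perhaps a little lower where dots merge. Both models should show induction, with the adenovirus group clearly higher, so I would book the stainer.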